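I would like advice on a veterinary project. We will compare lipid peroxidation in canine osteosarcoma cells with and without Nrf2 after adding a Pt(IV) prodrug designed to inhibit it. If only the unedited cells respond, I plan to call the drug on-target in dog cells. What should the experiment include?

A flat knockout signal can mean that less drug became active. In human liver cancer cells, Nrf2 deletion can erase a Pt(IV) response while cisplatin still works, probably through slower activation, so check your canine cells. Results vary across labs, so run vehicle, prodrug and free cisplatin in both lines. Above all, follow cellular platinum, intact prodrug and freed ligand over time by mass spectrometry. Do so regardless of glutathione, because protein cysteines can drive activation. Withhold the on-target claim until uptake and release are comparable.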